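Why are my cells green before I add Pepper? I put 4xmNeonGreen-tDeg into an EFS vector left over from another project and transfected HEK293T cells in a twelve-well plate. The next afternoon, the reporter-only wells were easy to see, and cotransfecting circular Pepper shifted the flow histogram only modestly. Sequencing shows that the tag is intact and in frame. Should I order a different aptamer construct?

A tDeg reporter is dark only while cells clear it as quickly as they make it. EFS, though weaker than CMV, can apparently exceed that capacity, so about twofold activation is unsurprising. Change the promoter before the aptamer. Try UbC, expecting roughly tenfold, and compare miniCMV, which is also dark but gives less signal. With comparable Pepper expression and your usual readout time, calculate mean fluorescence with Pepper divided by the mean without. Keep the highest ratio that has a nearly dark control and enough signal. The supporting evidence is limited, so trust your own comparison.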